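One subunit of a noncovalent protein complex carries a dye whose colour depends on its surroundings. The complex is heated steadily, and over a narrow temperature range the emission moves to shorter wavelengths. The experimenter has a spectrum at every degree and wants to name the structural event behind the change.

A dye senses only its immediate neighbourhood. In the complex, that consists of its own subunit, the partner and water. After release, the subunit remains and may pack differently around the dye. Nothing requires the new neighbourhood to be more polar.

Since emissions add, releasing a fraction x changes the spectrum by x(Sfree − Sbound). The direction is thus unknown until Sfree is measured. AEDANS on a myosin essential light chain can be roughly 5 nm bluer when free, so reading blue as burial would overlook release. That example rests on limited spectra, and each dye and site needs its own reference.

Record the free and bound labelled subunit in the same buffer before heating, and compare their difference with the thermal step. Then heat the free subunit alone. If it is bluer and has no transition, release is the leading explanation. Support this by showing that the step stays put when aggregation is suppressed and that the subunit remains soluble when its partner pellets. If Sfree equals Sbound, release alone predicts no step.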